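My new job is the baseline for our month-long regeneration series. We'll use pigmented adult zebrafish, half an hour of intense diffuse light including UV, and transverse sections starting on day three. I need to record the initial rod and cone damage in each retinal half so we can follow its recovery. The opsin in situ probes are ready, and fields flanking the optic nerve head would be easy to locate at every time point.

Those fields would start me following the wrong half for rods. The nerve is ventrally placed, and day-three counts beside it show rod loss only dorsally, while the central lesion mostly occupies the ventral half.

I need the full margin-to-margin arc, divided at half its length. Each subtype gets its own borders, with the rod lesion defined by rhodopsin signal down at least 50%. I'll measure outward from the midpoint in both directions, convert to percentages of the half arc, and enter those extents as our baseline.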